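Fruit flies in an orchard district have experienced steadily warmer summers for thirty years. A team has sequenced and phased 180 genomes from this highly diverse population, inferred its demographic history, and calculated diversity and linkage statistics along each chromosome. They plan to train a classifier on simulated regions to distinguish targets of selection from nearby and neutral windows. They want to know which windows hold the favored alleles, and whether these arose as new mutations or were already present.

Thirty years may leave many favored alleles short of fixation. Consider the pattern that follows.

If one haplotype reaches frequency p, a fraction p² of chromosome pairs are nearly identical, so

π/π₀ ≈ 1 − p²,

where π₀ is background diversity. Beside a completed sweep, a fraction e of lineages escapes by recombination, giving

π/π₀ ≈ 1 − (1 − e)².

These coincide when p = 1 − e. This plausibly explains why classifiers knowing only completed sweeps call centered partial hard sweeps mainly linked and rarely soft.

Training must therefore show the difference. Add partial hard, partial soft and their two linked classes to the usual five, simulating about 2,000 each under the flies' history. Draw p uniformly from 0.20 to 0.99, and soft starting frequencies up to 0.20. Place sweeps centrally among 11 subwindows, or in a random flank for linked classes. Reproduce missing sites and mispolarization, add iHS and SAFE summaries, normalize across subwindows and fit a convolutional network.

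Most partial hard sweeps should now be found, with the original classes little affected. Reports vary, so compare both models on fresh simulations.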